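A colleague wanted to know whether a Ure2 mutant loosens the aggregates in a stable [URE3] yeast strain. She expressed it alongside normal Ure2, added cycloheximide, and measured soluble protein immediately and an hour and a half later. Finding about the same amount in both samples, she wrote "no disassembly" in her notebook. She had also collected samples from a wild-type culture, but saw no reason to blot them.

Review: The conclusion is premature, and the unblotted samples are the place to start. Her reading assumes that soluble Ure2 would ordinarily stay constant without translation. Yet existing fibers keep recruiting monomer. If the wild-type pool shrinks, her unchanged signal could reflect substantial release.

She should calculate R = soluble after / soluble before and test whether the mutant's R is higher than the wild-type R. Comparing it with 1 does not answer her question.

She also needs to address the possibility that the protein stays soluble because it cannot be incorporated. I would repeat the experiment at matched total expression, with at least five cultures per strain, splitting each between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride. Guanidine inhibits Hsp104, so it should significantly lower the mutant's R and bring back the decline. I would accept enhanced resolubilization only if both comparisons hold.

The evidence for this reasoning comes from a single Sup35 mutant and modeling. She must verify the Ure2 baseline and confirm on agarose gels that guanidine leaves its polymers larger.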